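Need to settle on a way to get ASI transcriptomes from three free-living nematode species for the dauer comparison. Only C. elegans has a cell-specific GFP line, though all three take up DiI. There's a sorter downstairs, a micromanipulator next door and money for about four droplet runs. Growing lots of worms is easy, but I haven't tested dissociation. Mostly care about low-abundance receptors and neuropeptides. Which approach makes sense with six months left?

First check that ASI takes up DiI in each species, or sorting could discard it. The dorsal filled trio is ASK, ADL, ASI in C. elegans but probably ADF, ASK, ADL in Pristionchus pacificus. This week, image your chosen stage and find ADL, whose axon enters the nerve ring laterally and forks. If it's the rearmost of the trio, suspect that ASI is unfilled.

Where ASI fills, I'd sort DiI-positive cells, run droplet sequencing and pool the ASI cells computationally within each replicate. Enrichment should provide the hundreds of ASIs needed for scarce transcripts without new transgenics. Otherwise, swap species or sort without the DiI gate, accepting far fewer ASIs.

- Spend the first month testing dissociation. Start with 0.25% SDS and 200 mM DTT for two to four minutes, then 15 mg/ml pronase for 10 to 25 minutes with pipetting. Include a viability stain and unstained controls, and use the GFP line to measure ASI recovery in the DiI gate (for C. elegans only).
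- Test dauers early if you need that stage. They resist dissociation, and ASI may not fill, so predauers may be more practical.
- Pool all three species in each run and separate them by sequence, provided you have good references. Use one run as a pilot to confirm ASI in each species and three as biological replicates, finishing by month four.
- Identify ASI by several conserved markers, since daf-7 alone can mislead. Extend poorly annotated 3′ ends, or receptors will look falsely absent.

If ASI fills but yields are poor by week eight, pick labeled cells with the micromanipulator for Smart-seq2 and identify them afterward by expression. This gives better detection per cell but far fewer cells. Either way, bulk sequence GFP-sorted C. elegans ASI as a sensitivity benchmark, and save the last month for checking key differences by HCR or smFISH.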